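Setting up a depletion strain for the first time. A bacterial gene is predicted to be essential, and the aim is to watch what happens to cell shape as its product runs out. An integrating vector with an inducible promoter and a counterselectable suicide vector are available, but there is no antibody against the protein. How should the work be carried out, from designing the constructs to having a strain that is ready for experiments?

Put an inducible copy at a neutral site first, then delete the native gene with inducer present. Clone the full coding sequence with a suitable ribosome binding site, checking the start codon annotation. For the suicide vector, join flanks of about 700 to 1,000 bp to make an in-frame deletion, retaining roughly ten codons at each end and any signals needed by neighbouring genes. Sequence both constructs.

Without an antibody, it is worth building a FLAG-tagged version alongside the untagged one, placing the tag away from signal peptides and membrane anchors. If it supports normal growth and shape, you can follow depletion with a commercial antibody. RT-qPCR is a fallback, but only shows that transcription has stopped.

Integrate the inducible copy and verify both junctions by PCR. Introduce the deletion vector, select single crossovers, grow without selection for that vector, and counterselect, keeping inducer present throughout. Screen 24 to 48 colonies that have lost the vector marker, using primers outside the flanks. Run the same deletion in the plain parent, where recovering only wild type supports essentiality. Freeze three independent isolates immediately, since suppressors accumulate with passaging.

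Next, spot dilutions with and without inducer, and find the lowest concentration giving normal growth and shape. If cells keep growing without it, suspect leakiness and try a weaker ribosome binding site or a degron, unless the deletion also worked in the parent. If you get no deletions, vary the induction and check for polarity. For an envelope or osmotic homeostasis gene, also try rebuilding in another medium with inducer before screening more colonies (in Caulobacter, M2G instead of PYE), since a medium that supports the finished strain may not permit its construction.

For a pilot depletion, wash exponential cells three times and split them into medium with and without inducer. Follow optical density and image every half generation to one generation, diluting to keep them exponential, as depletion can take five to ten doublings. The earliest shape changes are the most informative. The strain is ready when the isolates agree, the induced control looks wild type, and restoring inducer early rescues growth.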